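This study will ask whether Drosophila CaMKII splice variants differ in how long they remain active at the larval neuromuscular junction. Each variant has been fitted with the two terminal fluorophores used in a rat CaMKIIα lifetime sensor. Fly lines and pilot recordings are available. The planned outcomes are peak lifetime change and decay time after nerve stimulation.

Neither outcome will be attributed to splicing until sensor assembly is verified. Tags tolerated by mammalian α appear to disrupt β in lysate, so the fly variants need their own checks. Without neighbouring subunits to phosphorylate, responses should become briefer and accumulate less, which normalization cannot repair.

We will compare each sensor with its singly tagged variant by fluorescence-detection size-exclusion chromatography, quantifying late peaks and excluding cleavage by gel. Constructs with excess small species will be redesigned, sized again and reimaged. Unvalidated comparisons will be reported as sensor differences possibly caused by assembly.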